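A sugar bonded to pyridine is an unwelcome product of certain phosphate couplings. Pyridine is supposed to be the solvent, but its overwhelming excess lets it push the activated phosphorus group off a reactive sugar, wasting starting material.

In bacterial culture, a heavy dose of MES buffer steadies pH but can depress Bacillus's production of lipopeptides, its detergent-like secretions. MES or an impurity may be responsible. The common pattern is a bulk ingredient exceeding its assigned role.

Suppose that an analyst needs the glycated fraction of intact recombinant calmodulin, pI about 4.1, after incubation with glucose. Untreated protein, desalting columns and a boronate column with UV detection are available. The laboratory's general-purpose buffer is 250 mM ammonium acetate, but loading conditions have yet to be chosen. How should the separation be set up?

Adopting the house buffer would fix a major component without testing it, although abundance magnifies otherwise negligible interactions. The salt would be in the position of pyridine or MES, with retention as the process at risk. Such loading conditions can capture unglycated molecules of an acidic xylanase, possibly by screening like charges. Overstated glycation is therefore worth suspecting for calmodulin.

Begin with magnesium-free 100 mM ammonium acetate at pH 8.6. Run untreated and incubated protein through a salt series, selecting the least untreated binding compatible with reproducible peaks. Check by mass spectrometry that little glycated protein escapes. Elute with 400 mM sorbitol, increasing it only if the bound area grows.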